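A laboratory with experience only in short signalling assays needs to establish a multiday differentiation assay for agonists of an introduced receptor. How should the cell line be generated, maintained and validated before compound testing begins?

Make a stable line with modest, preferably inducible receptor expression, and keep the receptor silent until the assay. Over days, constitutive activity or ligand in the medium can differentiate cells and select for nonresponders.

1. Confirm that the parental cells differentiate with an established stimulus, such as 50 ng/mL NGF for PC12, but not with your agonist.
2. Transduce with a doxycycline-inducible lentivirus at an MOI near 0.3, alongside an empty vector control. Use a selected pool, or compare three clones if responses are patchy.
3. Check whether serum or the cells themselves supply agonist, first testing whether an antagonist lowers the baseline. Use dialysed or charcoal-stripped serum as appropriate, or grow and plate with an antagonist and wash it out thoroughly before testing. Self-stimulation can resume after washout, so you may also need to deplete the ligand. For example, PC12-derived cells expressing the D1 receptor extend neurites, apparently driven by their own dopamine. For these, start with 10 µM haloperidol during growth, then switch to 10 µM reserpine in vehicle and agonist wells.
4. Bank early, test for mycoplasma, split before 80% confluence, and replace cultures within ten passages.
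5. Titrate doxycycline from 10 to 1,000 ng/mL, checking surface expression and signalling with your existing assays. Choose the lowest effective level that leaves untreated cells undifferentiated.
6. Optimise density, serum and duration over three to seven days, replacing medium and compound every 48 hours, or daily for unstable agonists. Measure morphology, a differentiation marker and cell number.
7. Require reproducible reference potency across three runs, antagonist blockade, no response in control cells, and ideally Z' of 0.5 or better.

Keep DMSO at or below 0.1% and fill the outer wells with buffer, since toxicity and evaporation accumulate.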